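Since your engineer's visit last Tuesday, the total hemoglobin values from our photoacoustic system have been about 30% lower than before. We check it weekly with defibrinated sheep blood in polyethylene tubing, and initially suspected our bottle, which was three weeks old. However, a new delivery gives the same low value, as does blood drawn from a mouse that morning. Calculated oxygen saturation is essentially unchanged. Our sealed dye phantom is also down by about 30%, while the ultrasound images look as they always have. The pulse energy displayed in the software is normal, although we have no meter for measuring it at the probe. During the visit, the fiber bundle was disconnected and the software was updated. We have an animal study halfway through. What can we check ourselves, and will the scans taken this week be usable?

Most likely, less light is reaching the sample since the fiber bundle was reconnected. The dye phantom clears your blood, and the energy display usually reads upstream of the fiber. A uniform loss also leaves saturation unchanged.

First, reprocess an old raw dataset. If it drops 30%, the update changed the scaling. Also compare gain and energy correction settings with an old scan. Otherwise, with the laser off, inspect the bundle ends for dirt or burns, reseat it if the manual permits, and rescan the phantom. If it stays low, request realignment and an energy measurement at the probe.

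This week's scans are probably usable. Saturation should hold except in weak, deep regions, and hemoglobin can be rescaled using the phantom's before/after ratio. Scan the phantom at every wavelength before touching anything, keep the raw data, and flag corrected scans.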